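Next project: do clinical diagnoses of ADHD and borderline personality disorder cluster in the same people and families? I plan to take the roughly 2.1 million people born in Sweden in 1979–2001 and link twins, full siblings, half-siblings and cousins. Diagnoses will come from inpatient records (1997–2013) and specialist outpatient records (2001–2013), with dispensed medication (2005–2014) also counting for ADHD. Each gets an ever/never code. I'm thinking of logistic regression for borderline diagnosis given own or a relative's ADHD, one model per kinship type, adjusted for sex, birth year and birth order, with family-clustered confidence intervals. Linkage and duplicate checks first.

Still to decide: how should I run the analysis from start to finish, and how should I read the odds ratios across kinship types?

My first thought is the observation window. Someone born in 1979 enters the records at 18, while someone born in 2001 leaves at 12, before borderline is usually diagnosed. That pushes the diagnoses into opposite birth cohorts, but adjusting for birth year compares people with the same window. Remaining missed diagnoses should mostly weaken associations. To manufacture a kinship gradient, they would have to track relatedness strongly, which calendar coverage is unlikely to do.

I also wonder about one diagnosis bringing someone to clinicians who then make the other. That could appreciably inflate the within-person estimate, but should matter much less across relatives, especially cousins.

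I would therefore proceed as planned. After linkage and duplicate checks, I would code diagnoses, tabulate prevalence by sex and birth year, and fit the within-person model with birth year as categories. Next I would build pairs, separating identical from fraternal twins and maternal from paternal half-siblings, enter each pair in both directions, and fit each kinship model with the planned covariates, the relative's sex and birth year, and family clustering. I would report absolute risks too, and repeat the analysis in births from roughly 1985 to 1993 as a window check.

I would read a within-person odds ratio above one as co-occurrence, and elevated ratios in relatives as familial clustering. A decline from identical twins through fraternal twins and full siblings to half-siblings and cousins supports shared genetic liability. Higher maternal than paternal half-sibling ratios would suggest shared environment or maternal effects. Twin estimates will be imprecise, so I would lean on siblings and cousins.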